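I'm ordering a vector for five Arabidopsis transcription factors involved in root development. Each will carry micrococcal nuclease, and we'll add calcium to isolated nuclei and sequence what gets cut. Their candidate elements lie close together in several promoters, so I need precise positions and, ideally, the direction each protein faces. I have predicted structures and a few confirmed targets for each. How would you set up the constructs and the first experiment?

The usual first move is to make the linker as short as possible. Unfortunately, going down to eight residues may buy no precision or directionality, and some fusions stop cutting, probably because the enzyme cannot reach DNA.

Order about 33 largely hydrophilic residues, made up of eight from the vector, a 3×FLAG epitope and a few at the joins, all between factor and nuclease. Get N-terminal and C-terminal versions. Use your structures to pick the end held nearest DNA, which is your best prospect for one-sided cleavage.

Take the main sample about 30 seconds after calcium goes in, alongside a free nuclear nuclease control. Call positions from that sample, and assess direction at strand-aligned motifs with p < 0.001, starting with isolated sites. If both flanks are cut, try the other terminus. Weak-motif peaks that emerge later need separate validation, because they could be spillover from occupied neighbors.

The length is a provisional choice from yeast. Pilot it on your confirmed targets, and only trial a shorter one next to its long counterpart.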